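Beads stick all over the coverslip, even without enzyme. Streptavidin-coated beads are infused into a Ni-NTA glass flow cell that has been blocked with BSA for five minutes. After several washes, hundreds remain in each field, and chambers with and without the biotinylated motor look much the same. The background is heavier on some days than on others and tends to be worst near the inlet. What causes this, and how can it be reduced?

The likeliest cause is that the beads are binding directly to poorly blocked glass, since they stick without enzyme. Block with 10 mg/mL fresh, filtered, biotin-free BSA for 15 to 30 minutes, and keep it in the bead suspension and washes. Including 10 to 20 mM imidazole weakens stray binding to nickel while usually sparing His-tagged motors.

Aggregated or overly concentrated beads come next, and would explain the deposit near the inlet. Wash them, sonicate briefly, dilute five- to tenfold and shorten the incubation. Flush with at least five chamber volumes without letting air through. If you use gold, keep salt around 50 mM to limit clumping.

The daily variation could also reflect uneven or ageing Ni-NTA coating, which calls for a fresh batch of thoroughly cleaned coverslips.

To separate these, run four enzyme-free chambers side by side: your current protocol, improved blocking, freshly washed beads and new glass. Clumps implicate the beads, evenly scattered singles suggest blocking, and patches suggest coating or drying. Aim for only a few beads per field, with at least ten times more when enzyme is present.

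If the background persists, try casein or 0.05% Tween 20, checking that rotation survives, and then PEG-coated glass carrying Ni-NTA. If it clears but enzyme adds no beads, check the motor's biotinylation with a streptavidin blot.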